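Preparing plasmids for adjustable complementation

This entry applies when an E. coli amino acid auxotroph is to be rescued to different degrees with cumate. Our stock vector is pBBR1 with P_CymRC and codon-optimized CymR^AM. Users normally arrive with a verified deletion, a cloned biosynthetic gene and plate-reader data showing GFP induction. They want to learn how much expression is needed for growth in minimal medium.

1. Restore both serine 110 and alanine 171 in CymR. The stock's S110G and A171V substitutions increase leak and compress the dose response, so it may rescue growth without induction.
2. Retain P_CymRC and the optimized cassette. With wild-type residues, this arrangement tends to be tighter than the canonical circuit too.
3. Test it beside both parents on the same backbone, because the ranking is not established beyond pBBR1 in two species.
4. Measure GFP with solvent alone and from a few micromolar to 200 µM cumate, or higher until it plateaus. Compute (fluorescence − blank fluorescence)/(OD600 − blank OD600). Record basal output, maximum and graded width, since fold induction conceals their differences.
5. Blot for the uninduced enzyme, then assay its product against the enzyme-free deletion strain. Undetectable protein can still be active.
6. If residual activity matters, try single-copy integration and retest, because even the corrected plasmid can leak.
7. Grow empty-circuit and circuit-free controls with and without cumate, because the repressor may have physiological effects of its own.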